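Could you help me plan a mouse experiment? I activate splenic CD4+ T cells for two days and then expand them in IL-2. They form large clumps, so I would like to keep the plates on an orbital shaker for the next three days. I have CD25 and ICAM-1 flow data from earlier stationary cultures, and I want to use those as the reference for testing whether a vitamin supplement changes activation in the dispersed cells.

You need a fresh, shaken reference. In activated primary human CD4+ cells, gentle motion can itself reduce surface CD25 and ICAM-1, even when IL-2 is added. If mouse cells behave similarly, you could blame the supplement for the shaker's effect. The human evidence is sparse and differs among labs, so test whether it carries over.

Divide each mouse's activated cells into four groups: still and shaken, each with supplement or vehicle. Keep plate type, volume and density constant.

Measure both markers when you divide the cells and two and three days later. Collect positive fractions and intensities over all live single cells, since positive cells can fade.

First find log2(shaken vehicle intensity / still vehicle intensity) for each mouse. Values below zero indicate a lowered baseline, and their mean and spread will guide animal numbers. Then find log2(supplement / vehicle) within each culture condition and compare the two.

Make sure clumps shrink while viability holds. Before crediting any difference to separation alone, see whether LFA-1 blockade reproduces it in still wells.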